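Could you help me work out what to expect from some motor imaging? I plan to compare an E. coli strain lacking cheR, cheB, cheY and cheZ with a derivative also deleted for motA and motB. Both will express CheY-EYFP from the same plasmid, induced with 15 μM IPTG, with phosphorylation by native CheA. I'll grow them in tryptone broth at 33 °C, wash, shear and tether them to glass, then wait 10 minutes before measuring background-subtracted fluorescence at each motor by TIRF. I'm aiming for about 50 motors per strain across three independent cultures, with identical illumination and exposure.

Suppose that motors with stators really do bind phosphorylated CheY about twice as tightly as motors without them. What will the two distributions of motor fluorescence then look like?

Let's start with what sets the brightness, which is the number of CheY-EYFP molecules on each switch ring. In a simple binding model, occupancy is C/(C + Kd), where C is free phosphorylated CheY. We are halving Kd, so we get double the signal only at low occupancy. If C is half the weaker Kd, occupancy goes from a third to a half. If it equals that Kd, we go from a half to two thirds.

Could we saturate both motors and lose the difference? Without CheZ, much of the CheY should be phosphorylated, but we would need roughly ten times the weaker Kd, probably tens of micromolar, to shrink the gap to 5%. With modest induction, that seems unlikely, although the exact level depends on the plasmid.

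We might also worry that deleting motA and motB changes phosphorylation, since cheA lies just downstream in the same operon. A polar insertion could matter, but an ordinary in-frame deletion should preserve expression. The strains otherwise share their background and plasmid, and without the phosphatase, modest changes in CheA should have little effect on the phosphorylated pool.

So we should expect two broad, overlapping distributions, with the stator-containing motors shifted towards higher fluorescence. As a rough estimate, their mean would be 1.3 to 1.7 times higher, approaching twofold if occupancy is low. Variation in expression, ring size and distance from the glass will supply the spread, but about 50 motors per strain should reveal a shift of that size.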